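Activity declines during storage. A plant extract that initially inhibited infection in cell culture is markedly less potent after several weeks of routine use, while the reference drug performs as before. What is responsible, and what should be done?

The likeliest cause is that the active constituents are degrading in the working stock through repeated thawing and exposure to air, light and water. The unchanged reference drug suggests that the cells and virus are behaving normally.

The quickest check is to run full dilution curves on one plate for the used stock, an unopened frozen aliquot if available, and a fresh solution of the dry extract. The possibilities, in order, are these.

1. Handling has degraded the stock. If only the used tube is weak, replace it with single-use aliquots in tightly closed amber vials.
2. Material has precipitated. DMSO absorbs water whenever it is opened, making lipophilic compounds less soluble. Spin the old stock and look for a pellet. If brief warming to 37 °C and sonication restore activity, use a less concentrated stock in anhydrous DMSO.
3. The extract is unstable in solution or sticks to its container. If the unopened aliquot is also weak but the fresh solution works, store dry portions in glass and dissolve them on the day.
4. The dry extract has deteriorated too. If all three are weak, extract more plant material and dry it thoroughly below 40 °C or by freeze-drying.

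If a new extraction also fails, check for changes in serum lot, cell passage or virus stock before collecting new plants. Serum proteins can bind polyphenols, for example, without affecting the reference drug.

For routine storage, keep the bulk extract dark and desiccated at minus 20 °C or colder, ideally under nitrogen. Keep DMSO aliquots at about 10 to 50 mg/mL at minus 80 °C, let vials reach room temperature before opening, and dilute into medium just before use.

Record an EC50 and an HPLC profile for each fresh batch, and repeat any key experiments done with the fading stock. Keep that old tube, too, because peaks that shrank as potency fell are good candidates for the active compound.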